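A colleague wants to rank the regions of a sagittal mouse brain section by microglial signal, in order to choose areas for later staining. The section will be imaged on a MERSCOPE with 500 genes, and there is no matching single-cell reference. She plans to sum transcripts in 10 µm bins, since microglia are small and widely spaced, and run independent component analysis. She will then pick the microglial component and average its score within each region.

The 10 µm bin is the detail to question, because the entire ranking depends on recognizing a microglial component from its genes. In mouse brain panels of this size, cell-sized bins can yield many more single-gene components than wider ones, though how widely this holds is not yet known. If her chosen component contained only P2ry12, she would be ranking regions by that transcript, with no supporting markers to show that it tracks microglia generally.

Small, scattered cells do not require small bins. Microglia are still recovered at 40 µm, and the lost detail matters little once scores are averaged over regions.

She should bin at 40 µm, rerun the decomposition and standardize the loadings within each component. Among genes at least three standard deviations from the mean, she should look for several microglial markers, such as Cx3cr1, Csf1r and P2ry12, and confirm that the map looks plausible. Going finer would be justified only if she needed the detail and otherwise identical runs at 10, 20 and 40 µm showed that marker sets and readable clusters survived.

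The plan should go ahead with 40 µm bins for the regional ranking.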